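Anyone growing single mammary cells in gel would assume that a well without a visible organoid held no progenitor. I read that replating such wells can yield colonies, because some progenitors just make tiny clones. What I take from this is that a size threshold can make a difference in form look like a difference in number.

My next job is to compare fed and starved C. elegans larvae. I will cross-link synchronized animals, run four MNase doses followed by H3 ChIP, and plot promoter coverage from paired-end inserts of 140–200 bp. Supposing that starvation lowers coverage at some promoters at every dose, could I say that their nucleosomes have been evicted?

My lower size limit corresponds to what the eye can see in a well. A nucleosome that became fragile could stay in place and still drop out of my count. In fly and yeast chromatin, such particles are cut below 140 bp even by the lightest digest. I can only suspect this in worms, but it means I might mistake loosening for eviction.

So I need to examine my own empty-looking wells. Plotting all sizes together won't do, as intact particles would dominate. I will extract fragments under 140 bp for each condition and dose, and normalize each set to its own total. Then I will look within the starved animals' troughs in the lightest digest. A short-fragment peak that recedes with more MNase would point to a fragile particle that is still there.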